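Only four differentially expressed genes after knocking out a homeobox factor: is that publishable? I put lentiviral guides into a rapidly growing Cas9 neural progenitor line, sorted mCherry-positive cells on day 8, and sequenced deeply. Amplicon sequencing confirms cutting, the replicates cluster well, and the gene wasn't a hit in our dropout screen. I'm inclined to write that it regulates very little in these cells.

You can't conclude that until you've looked earlier. Dividing pools can show hundreds of changes on days 3–5 and almost none from day 7. Sorted cells that kept the protein may take over, or the knockouts may compensate, whatever your screen said. Deep sequencing fixes neither.

Transduce again and sample days 3, 4 and 5 with same-day controls, making day 4 your priority (essential genes call for day 2). Look for changes shared between guides. This doesn't happen in everyone's hands, so include day 8 again to see whether it does in yours.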